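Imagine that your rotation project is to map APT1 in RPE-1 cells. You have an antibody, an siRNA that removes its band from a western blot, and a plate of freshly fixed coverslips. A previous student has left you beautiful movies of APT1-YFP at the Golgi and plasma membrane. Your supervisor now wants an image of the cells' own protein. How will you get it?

Denature the sample at the point where you would normally permeabilize it. Once the fixative is quenched and washed away, give the cells half an hour in 5% SDS, 10 mM Tris base and 1 mM EDTA, pH 9.0. Follow that with five minutes at 95°C, keeping them under liquid. Let them cool, rinse at least three times with PBS, block overnight, and add your antibodies.

Why be so rough? With Triton alone, native APT1 can be invisible, most likely because the antibody cannot reach its epitope. After this antigen retrieval, you should expect mostly mitochondria. And those movies? YFP is about as large as APT1 itself, and it appears to change where the protein goes. If you adjust your staining until it matches them, you may be optimizing toward an artifact.

Now, not every lab gets the same outcome, so use that siRNA. Stain depleted and control cells with each preparation, and believe the signal that depends on APT1. Check too that your cells stayed attached and their mitochondria kept their shape.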